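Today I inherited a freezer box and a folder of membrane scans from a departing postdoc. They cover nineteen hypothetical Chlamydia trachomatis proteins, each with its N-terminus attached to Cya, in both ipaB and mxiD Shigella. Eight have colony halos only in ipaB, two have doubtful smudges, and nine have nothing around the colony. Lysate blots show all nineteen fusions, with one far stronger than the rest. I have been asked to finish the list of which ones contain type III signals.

What can I already sign off? The eight clear halos count as signals. I am tempted to repeat just the two smudges, but the nine blanks are equally undecided. Their lysate bands prove only that protein was made, and plates often fail to reveal secretion. With good candidates, stopping here could cost me around a third of the detectable signals. I cannot assume that yield for this box, so all eleven go into broth.

I will collect exponential cultures of both strains, separate cells from supernatant, and concentrate the latter about 25-fold relative to the cells. Both fractions get a Cya immunoblot. Every construct then gets two more probes. I need cAMP receptor protein confined to the pellet to dismiss lysis, and IpaD in the ipaB supernatant to know that particular transformant can secrete.

The very strong expresser is the one that could fool me. After concentration, a negligible portion of it might make a respectable band. I will therefore use unsaturated exposures and work out (S/c)/(S/c + P), with S for supernatant intensity, P for pellet intensity, and c for how many times more culture the supernatant lane represents. If c is 25, equally dark bands mean only about 4% was released. No cutoff is validated, so I need known secreted and retained fusions beside mine. I will add fusions from cytosolic chlamydial proteins to check specificity.

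My rule will be "signal" for a clear share outside ipaB cells but not mxiD cells. An expressed fusion with an empty supernatant lane, or just a trace despite huge expression, gets "no signal". Anything with mxiD release, lost expression or a bad control stays unresolved. I will mark each entry as plate or broth.

For leftover negatives, I will revisit the annotated starts and orthologs, remembering that the fusion itself might mask a signal. The finished list will claim recognition by Shigella and leave host delivery open.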